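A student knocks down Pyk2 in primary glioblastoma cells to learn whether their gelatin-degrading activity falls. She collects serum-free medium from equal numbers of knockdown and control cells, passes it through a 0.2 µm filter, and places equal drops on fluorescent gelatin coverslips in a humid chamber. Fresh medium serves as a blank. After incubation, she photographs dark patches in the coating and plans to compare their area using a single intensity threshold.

**1. When can dark area overstate digestion?**

It does so when attached cells rip gelatin off the glass, as Pyk2-depleted cells can even where controls do not. Those gaps need separate scoring before thresholding.

**2. Could that happen on these coverslips?**

It could not, because only filtered medium touched the gelatin. No cells were there to pull on it.

**3. How should she proceed?**

She should follow her plan, choosing one threshold from intact and clearly digested gelatin, applying it throughout, and comparing the groups' dark areas relative to the blank.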